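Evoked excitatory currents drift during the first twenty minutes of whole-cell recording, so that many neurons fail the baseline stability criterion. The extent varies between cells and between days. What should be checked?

Check first whether the drift tracks series resistance. If it does, use 3 to 4 MΩ pipettes, eliminate pipette movement and reject changes above 20%.

With steady access, suspect dialysis. For rundown, use fresh, ice-cold internal containing 4 mM MgATP, 0.3 mM GTP and 10 mM phosphocreatine, checking pH and osmolarity. For run-up, include 0.1 mM spermine, since polyamine washout unblocks calcium-permeable AMPA receptors, even at −70 mV in CA1 pyramidal cells. This may not hold everywhere, so compare cells with and without spermine from break-in.

Differences between days also suggest slice recovery, temperature, flow or stimulator movement. Allow an hour of recovery and fifteen minutes in the chamber, stimulating at 0.1 Hz before patching.

A simultaneous field recording separates these quickly: if it drifts too, look at the slice or rig. If only the cell keeps drifting, start every baseline later or, for LTP experiments, use perforated patch. Try spermine before waiting out a run-up, which can mask later potentiation.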